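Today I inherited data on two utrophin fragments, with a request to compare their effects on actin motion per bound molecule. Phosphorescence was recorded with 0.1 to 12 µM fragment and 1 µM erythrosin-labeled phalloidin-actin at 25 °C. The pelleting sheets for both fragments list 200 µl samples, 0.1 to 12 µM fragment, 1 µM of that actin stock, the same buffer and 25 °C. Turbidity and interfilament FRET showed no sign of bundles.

Can I trust these binding curves to supply occupancy? Trouble can arise when constants fitted at high actin are carried down to a dilute optical sample. One construct may then bind substantially less than calculated even though its relative behaves, and allowing for depletion won't rescue the calculation.

Here, however, both fragments were pelleted at 1 µM under the recording conditions, over the same additions. Nothing is being carried between concentrations. I'll use the existing curves, with ordinary depletion accounting, and no further spins are needed.

For each addition, I'll read off v, the fragments bound per protomer, and convert the initial and final anisotropies through θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))]. Next I'll fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, taking θ0 from undecorated actin. Unless that does clearly better than a straight line, I won't describe either fragment as cooperative.

My summary will give each fragment's maximal restriction, θ0 − θsat, and its approximate span of n protomers. Multiplying them gives the requested effect per molecule at low coverage.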